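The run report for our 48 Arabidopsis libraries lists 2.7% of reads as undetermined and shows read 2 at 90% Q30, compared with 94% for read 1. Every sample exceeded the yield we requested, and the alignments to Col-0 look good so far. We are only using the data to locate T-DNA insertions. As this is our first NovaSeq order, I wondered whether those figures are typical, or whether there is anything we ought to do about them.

Those figures are typical of a good NovaSeq run, and you needn't do anything about them. A few percent of reads normally end up undetermined because of index errors and the PhiX control, and read 2 usually scores a little below read 1.

Go ahead with locating the insertions. Add your full vector sequence to the Col-0 reference, since backbone sometimes integrates too, then look for split reads and pairs linking it to a chromosome. Confirm the junctions you care about by PCR.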